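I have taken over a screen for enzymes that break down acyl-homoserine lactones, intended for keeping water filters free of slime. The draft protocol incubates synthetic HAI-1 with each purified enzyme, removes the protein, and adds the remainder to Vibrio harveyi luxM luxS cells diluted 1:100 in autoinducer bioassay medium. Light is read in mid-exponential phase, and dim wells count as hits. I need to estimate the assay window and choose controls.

The screen depends on undigested HAI-1 making these cells bright. Will it?

I'll start with the signals present at the reading. The cells make neither HAI-1 nor AI-2. They retain CqsA, but CAI-1 arrives mainly around stationary phase, which I can verify by testing timed culture fluids with a specific reporter. My no-enzyme control therefore contains essentially one signal. The other receptors will keep feeding phosphate into the relay and holding LuxR down.

The closest match is a luxS cqsA mutant, which has only HAI-1 and is dark. I should expect around 0.1% of the light that equimolar AI-2 would give. That leaves little room to see a loss, and inactive enzymes could look like hits. Strong overnight responses don't reassure me, because CAI-1 may contribute to them. Nor can I estimate light from exoprotease or kinase data.

Before using any enzyme, I'll run a grid of HAI-1 against AI-2, each at zero and from 0.1 to 25 µM. I need D-HAI-1, as the L form does almost nothing. AI-2 should flatten out beyond about 5 µM. My likely window is at 0.1–0.25 µM AI-2, where 0.1 µM HAI-1 can roughly double the output. Seeing that boost will also validate the stock.

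I'll compute R by subtracting the blank from the light and dividing by optical density, then look for R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

For screening, I'll add low AI-2 after removing the enzyme and use the least HAI-1 that gives the full boost, since excess would hide partial digestion. A hit should fall toward the AI-2-only level. With just a twofold window, I'll need replicates.

These numbers are provisional, because findings vary among labs and the CAI-1 link is unconfirmed. My pilot will include early and late readings, plus a triple synthase mutant with and without CAI-1. If we switch to overnight readings, I'll measure the window afresh.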